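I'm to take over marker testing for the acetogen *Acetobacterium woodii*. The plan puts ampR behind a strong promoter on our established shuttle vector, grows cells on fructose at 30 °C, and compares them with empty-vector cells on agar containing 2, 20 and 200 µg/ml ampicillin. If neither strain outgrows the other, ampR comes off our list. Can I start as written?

The candidate gets only one antibiotic and one growth format in which to prove itself. A failure could belong to those conditions alone, and tenfold steps could skip a small advantage altogether.

In *Eubacterium limosum*, ampR fails on ampicillin plates yet works in broth and with carbenicillin on agar, at only about 15–25 µg/ml. With no known mechanism, I can't assume the same of *A. woodii*, but I could be crossing off a serviceable marker.

I won't reject it until I've tried the analogue and liquid medium. I'll run both drugs separately, on plates and in broth, at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, going higher if the control survives. Where both strains stop together, I'll subdivide the preceding interval. Any window must then yield fresh, plasmid-positive transformants while a no-DNA plate stays clear.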